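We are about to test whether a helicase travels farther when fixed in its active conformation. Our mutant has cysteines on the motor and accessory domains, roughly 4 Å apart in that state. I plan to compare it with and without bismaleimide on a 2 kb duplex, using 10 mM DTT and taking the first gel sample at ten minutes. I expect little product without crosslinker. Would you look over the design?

Each gel band sums the work of all the active enzyme in the tube, including molecules that locked themselves. When your domains close, the cysteines can form a disulfide that may persist in 10 mM DTT. Expect the untreated mutant to unwind long DNA too, making crosslinking look ineffective.

Try 10–500 nM enzyme and begin sampling within the first minute. At 40 base pairs per second, your substrate takes only 50 seconds after loading.

Prepare the reference by reducing thoroughly, removing reductant and crosslinking at once. Then run it beside untreated mutant and wild type at 0, 10, 25, 50, 100 and 150 mM fresh DTT. Its bridge cannot be reduced by DTT, so selective loss of untreated activity indicates a disulfide, whereas shared losses indicate general inhibition. Adopt the lowest concentration at which untreated activity, relative to the reference, stops falling, and keep it in both reactions.

This behavior is inferred from just one helicase and its variants, so check an acid-quenched, denatured and alkylated sample by mass spectrometry.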